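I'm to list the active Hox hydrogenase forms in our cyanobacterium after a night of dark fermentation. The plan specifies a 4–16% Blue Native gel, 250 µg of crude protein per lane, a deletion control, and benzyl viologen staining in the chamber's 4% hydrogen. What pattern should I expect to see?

Every form gets the same stimulus here, at a strength that nobody chose for it. Anything with a higher threshold will stay silent, however capable it is. It's like testing touch on a feeding rat's chin with filaments meant for paws: the rat often needs more force than the set provides, and could pass for numb.

My filament is dissolved hydrogen, about 30 µM against 0.8 mM under the pure gas. So I expect a few convincing bands and an incomplete list. I couldn't deduce which would be missing, but for this enzyme they can include a strong one near 210 kDa. Hydrogen shortage is the probable reason, though the mechanism is unresolved.

Since the staining gas can decide whether even a major complex appears, I'll change the plan. I'll seal the gel inside the chamber with anoxic buffer and 1 mM benzyl viologen, flush with 100% H2 at the vented station, and photograph it unopened until the pattern stops growing. Bands absent from the deletion lane make my list. A matched gel in chamber gas will serve only as a comparison.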